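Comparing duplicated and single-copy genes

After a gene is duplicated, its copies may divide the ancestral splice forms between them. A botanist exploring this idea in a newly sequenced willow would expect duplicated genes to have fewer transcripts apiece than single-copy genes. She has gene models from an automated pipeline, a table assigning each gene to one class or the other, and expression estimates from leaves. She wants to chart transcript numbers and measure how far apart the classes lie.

A quick pair of averages could make the classes look more alike than they are. Annotation software sometimes stops keeping transcripts once a gene reaches a set number, and the class with more isoforms usually suffers more. Its mean falls short by the share of genes at the limit multiplied by their average number of missing transcripts. If a fifth were at the limit and each lacked three, the shortfall would be 0.6 per gene. In practice, only the share is visible.

Begin, therefore, with a frequency table of distinct transcripts per gene for the entire annotation. A tail that peters out in a few scattered large values needs no exclusions. One that breaks off at a low or round number is suspect, especially if the last row is crowded. Ensembl's Atlantic salmon annotation, release 112, ends at ten, though a technical cause has not been confirmed. Every species and release needs its own inspection. Where long reads or independent gene models exist, see whether the top genes exceed the apparent limit.

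If there is a ceiling, make it the chart's last category and note that it may contain higher counts. State what fraction of each class falls there. Remove these genes from both classes, and from any background, before averaging, but leave them in the expression work. The resulting means describe only genes below the ceiling. They are even lower than before, and removal has not been shown to lessen bias.

Next, make sure both classes have passed identical filters. Had one been chosen for differential transcript usage, for example, both would need at least two isoforms.

Finally, group genes by expression level and obtain a Wilcoxon p-value by permuting class labels within those groups. Do this with the ceiling genes absent, and again with them tied in the highest category. If the verdict changes, say that it depends on incompletely known counts. Either way, gene models do not settle how many isoforms a willow really makes.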